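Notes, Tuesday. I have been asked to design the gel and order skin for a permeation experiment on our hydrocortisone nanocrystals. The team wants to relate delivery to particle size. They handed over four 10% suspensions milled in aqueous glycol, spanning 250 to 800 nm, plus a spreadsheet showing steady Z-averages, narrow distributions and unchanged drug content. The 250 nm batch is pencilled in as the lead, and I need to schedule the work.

My comparison depends on those diameters describing what reaches the skin. I cannot tell that yet, since scattering from a diluted aliquot can overlook scarce micron-sized needles, and drug content includes them. Glycol helps this drug dissolve. The lead may be most exposed, because S/S₀ = exp(2γV/rRT) makes solubility relative to bulk climb as radius r shrinks.

Microscopy therefore goes ahead of the skin order. I will redisperse fresh preparations and photograph an equal number of wet, undiluted fields at 200× and 500×. Any needle beyond 2 µm makes that batch an initial failure. The rest get ten days in sealed vials at room temperature and at 40 °C, where growth is faster, followed by another look. Only batches still free of needles can become gels, however good the spreadsheet appears.

I cannot borrow a safe diameter, as the evidence is too narrow. I will verify my choice on separate preparations and repeat the examination in the gel itself. Passing as a suspension proves neither gel stability nor shelf life.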